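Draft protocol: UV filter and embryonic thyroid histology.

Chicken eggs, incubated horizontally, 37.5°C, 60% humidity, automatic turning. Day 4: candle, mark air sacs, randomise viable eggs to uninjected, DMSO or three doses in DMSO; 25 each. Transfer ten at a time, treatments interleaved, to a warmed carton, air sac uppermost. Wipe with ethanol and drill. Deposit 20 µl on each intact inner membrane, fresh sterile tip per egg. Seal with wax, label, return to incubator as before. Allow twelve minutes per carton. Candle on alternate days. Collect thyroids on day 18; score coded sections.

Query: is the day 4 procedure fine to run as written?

Is twelve minutes outside the incubator a problem? I doubt it. The carton is warmed, and embryos tolerate brief cooling. What about infection or handling order? Ethanol, fresh tips and wax cover the first. Randomising and interleaving cover the second.

Is 20 µl of DMSO too much? Spread through a whole egg, it is very little. But it arrives undiluted, so I need to know what lies under the drop.

Where is the embryo on day 4? It sits on top of the yolk, which can still turn and floats with the embryo upward. In a horizontal egg, that keeps it away from the air sac at the blunt end. What happens when the egg stands in the carton? I expect the yolk to swing round. That brings the embryo and its vessels just beneath the air sac, where the dose will land.

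Will the intact inner membrane protect it? Not much. The membrane is thin, and DMSO crosses it readily. The egg then stays upright while the rest of the carton is dosed and sealed. That could mean several minutes of concentrated solvent against a tiny embryo and its circulation.

Would the controls rescue the experiment? They would expose solvent deaths, but only after the eggs were lost. With 25 per group, I could end up with few thyroids, all from selected survivors.

I would not run day 4 as written. I see a substantial risk of early deaths in every DMSO group, though I can't predict the rate. Keep the eggs horizontal while they wait. Tilt each only long enough to deposit the dose, then lay it flat immediately and seal it, so the embryo stays away from the solvent. Try this first on a small batch of DMSO and uninjected eggs, and compare survival after two days.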